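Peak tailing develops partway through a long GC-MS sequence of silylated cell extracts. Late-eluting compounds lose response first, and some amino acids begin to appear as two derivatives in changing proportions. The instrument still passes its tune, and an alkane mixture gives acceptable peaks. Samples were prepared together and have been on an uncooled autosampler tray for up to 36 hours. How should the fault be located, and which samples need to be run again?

The likeliest fault is an active, dirty liner or column head, possibly compounded by derivatives hydrolysing on the tray. Tailing and loss of late peaks suggest the inlet, while shifting derivative ratios can come from either. The tune tests only the spectrometer, and alkanes are too inert to reveal active sites.

Before changing anything, inject a freshly derivatised amino acid standard or pooled QC and compare it with the start of the sequence. If it looks poor, replace the liner with a deactivated one, change the septum and retest. If tailing persists, trim 20 to 50 cm from the column and replace the inlet seal, leaving column replacement until last. Once fresh material runs well, inject an aged vial. Distorted ratios then indicate sample ageing.

Rerun everything after the last acceptable QC, judged on tailing, late compound response and derivative ratios. Without QCs, plot these against injection order, using internal standards where possible, and repeat from just before the drift. Include a few early samples to check comparability. Reinject existing vials only if the aged vial passes; otherwise derivatise thoroughly dried reserve aliquots. Summing the two derivatives is an unreliable rescue because their responses differ.

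Next time, prepare batches that finish within about 24 hours, randomise the order and run a QC every eight to ten injections, using separate vials because pierced caps admit moisture.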